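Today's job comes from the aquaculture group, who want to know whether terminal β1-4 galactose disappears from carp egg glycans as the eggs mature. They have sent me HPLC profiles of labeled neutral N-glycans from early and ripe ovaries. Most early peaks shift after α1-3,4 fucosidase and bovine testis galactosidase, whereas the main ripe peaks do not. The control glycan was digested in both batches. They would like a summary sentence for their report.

Writing "galactose disappears" could get the biology backward, since the eggs might have added more. In zebrafish eggs, an extra galactose linked β1-4 to the galactose of Lewis x resists the bovine enzyme and blocks the fucosidase too. An ordinary control cannot reveal that. I do not know whether these carp make the cap, so I will look for additional antenna hexose by LC-MS/MS and try a β1-4-specific galactosidase that I have first verified on known Galβ1-4Gal. Until then, my sentence will call the ripe peaks resistant and unresolved.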